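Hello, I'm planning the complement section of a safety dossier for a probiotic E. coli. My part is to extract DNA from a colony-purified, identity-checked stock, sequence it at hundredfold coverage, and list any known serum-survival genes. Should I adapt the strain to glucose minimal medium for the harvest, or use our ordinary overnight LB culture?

A mixed culture would be most people's worry, but your purified, checked stock deals with that.

Choosing how to feed cells before a measurement can matter, because their physiological state lingers. A yeast promoter that is strong in ethanol-grown cells, for example, can be weak in cells that reach ethanol by exhausting glucose. Likewise, a probiotic killed by serum after LB can multiply in it after minimal medium, which seems to mimic the gut better.

That effect needs a readout that depends on the cells' state. Yours is DNA sequence, and the same genes are present whether or not they are being used.

Use LB. Grow one overnight culture, pellet the volume your extraction kit specifies, sequence as planned, and report which genes are present.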